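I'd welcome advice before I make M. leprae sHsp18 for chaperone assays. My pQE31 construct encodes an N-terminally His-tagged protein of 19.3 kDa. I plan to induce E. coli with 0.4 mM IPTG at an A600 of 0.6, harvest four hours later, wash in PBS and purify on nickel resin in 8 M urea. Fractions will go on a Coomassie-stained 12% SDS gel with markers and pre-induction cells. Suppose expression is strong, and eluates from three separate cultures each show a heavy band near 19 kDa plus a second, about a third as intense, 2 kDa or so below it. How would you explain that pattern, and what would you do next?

Coomassie stains any protein, so I first ask what these eluates would contain if sHsp18 weren't there. Some E. coli proteins bind nickel even in urea, and they would recur in all three cultures. Fur, at about 17 kDa, is the right size, while SlyD usually runs higher. But a contaminant would have to make up about a quarter of the two-band total while competing with a strongly expressed tagged protein for the resin. Under denaturing conditions I'd expect only faint host bands, so that is an unlikely explanation.

A shorter form of sHsp18 fits the abundance better. Small heat shock proteins have flexible ends that are readily clipped, and 2 kDa is roughly 18 residues. Loss from the C-terminus would preserve the tag and explain binding directly. However, native sHsp18 is about 16.7 kDa, so loss of the tagged leader, or initiation at a retained native start codon, would also give about this size. That form would need to travel with tagged subunits or arise after binding. Urea at 8 M should largely separate the subunits, which counts against it, but the gel alone can't tell me which end is missing. This matters because both ends contribute to assembly and chaperone activity.

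I'd read the pattern as full-length tagged sHsp18 plus a truncated form, most likely from proteolysis. I'd check that both bands appear on induction, then run an anti-His blot. A positive lower band points to C-terminal loss, whereas a negative one means a missing tag or, less probably, a host protein. Peptide mass spectrometry of both excised bands would settle identity, and intact mass would locate the truncation. I'd also boil freshly harvested cells directly in SDS buffer. If the short form is already present, I'd try shorter, cooler induction and inspect the construct for a second start site. If it appears later, I'd wash cold with protease inhibitors and lyse promptly. I'd then minimise or remove it before refolding for the assays.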